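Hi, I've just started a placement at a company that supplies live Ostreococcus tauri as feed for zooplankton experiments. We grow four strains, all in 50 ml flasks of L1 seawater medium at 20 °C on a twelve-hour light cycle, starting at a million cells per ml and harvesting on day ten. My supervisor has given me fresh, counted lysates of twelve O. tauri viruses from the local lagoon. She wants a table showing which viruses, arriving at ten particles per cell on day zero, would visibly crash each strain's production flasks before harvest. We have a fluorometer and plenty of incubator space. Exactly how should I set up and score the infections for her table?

Your table is about production flasks, so the infections should use the same volume, medium, temperature and lighting. Each flask holds fifty million cells and needs five hundred million virus particles. Not every counted particle will be infectious, but your supervisor specified particles, so you do not need infectious titres. Four strains against twelve viruses in triplicate makes 144 flasks, plus twelve uninfected controls, which your space allows.

The choice that could change the answers is when you read them. A susceptible O. tauri culture can clear within a few days, yet this alga readily produces resistant cells that grow back. If one cell in a thousand survives and doubles once or twice daily, a week of recovery could restore much of the colour. A reading on day ten alone might then pass a flask that had plainly crashed. Daily readings catch both that dip and slower collapses.

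Chlorophyll fluorescence suits a question about visible loss, and reading at the same hour removes most of the daily rhythm. However, falling behind a growing control could just mean slower growth, so a crash should also involve a fall from the flask's own earlier level. Nutrients carried over in a small lysate volume matter little in rich L1, and fresh lysates leave little concern about storage losses.

Run triplicate 50 ml production flasks per pairing, with a million cells and ten million particles per ml, alongside triplicate uninfected controls per strain. Record blank-corrected fluorescence and colour at the same hour daily, from day zero to ten. Score a crash when at least two replicates visibly pale and fall below 20% of their earlier peak while controls stay healthy, even if they regrow. Tabulate crash day and recovery. I am confident this answers her question.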